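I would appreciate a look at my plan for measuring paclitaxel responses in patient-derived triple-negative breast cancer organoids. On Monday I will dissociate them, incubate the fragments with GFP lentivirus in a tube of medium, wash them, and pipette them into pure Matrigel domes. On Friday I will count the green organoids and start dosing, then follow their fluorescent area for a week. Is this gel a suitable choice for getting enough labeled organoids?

Your green counts will come from cells that the vector enters on Monday, while the fragments are floating in the tube. Matrigel becomes an obstacle when it has already set around these organoids and lentivirus must cross it from the medium. That is when mixing it 1:1 with alginate microgels pays off. Your fragments meet the vector before they meet any gel, and Matrigel does not stop the reporter from being expressed, so the mixture would give you no extra labeling. Seed in pure Matrigel as planned and count on Friday.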